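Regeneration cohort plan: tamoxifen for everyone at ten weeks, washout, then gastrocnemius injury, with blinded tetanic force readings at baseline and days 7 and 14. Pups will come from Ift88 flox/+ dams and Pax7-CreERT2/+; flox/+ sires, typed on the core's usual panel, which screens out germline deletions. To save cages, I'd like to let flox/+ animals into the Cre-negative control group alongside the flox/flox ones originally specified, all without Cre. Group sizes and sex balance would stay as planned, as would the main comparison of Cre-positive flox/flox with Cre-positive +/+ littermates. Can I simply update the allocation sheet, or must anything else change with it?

Without Cre, a floxed Ift88 allele should behave essentially as wild type, so flox/+ and flox/flox animals should both have normal cilia. The likeliest way for a supposed control to be deficient is an inherited deleted allele that goes unrecognized in genotyping. Your core's panel screens out germline deletions, which closes that route. Leaky CreERT2 activity cannot affect the muscle of pups that did not inherit the driver.

A subtler possibility is that the loxP sites slightly alter expression, in which case adding heterozygotes would dilute your view of that effect. But nothing here suggests that this conditional allele is impaired before recombination. Cre-negative flox/flox animals will still be eligible for the group, every animal's genotype will already be known, and baseline force is being measured. That remote possibility does not justify keeping extra cages.

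The more serious confounders in this experiment are tamoxifen and the Pax7 driver itself, which can affect regeneration depending on the allele. Everyone receives tamoxifen and the same washout, and your main comparison has one copy of the driver on each side, with Cre-positive flox/flox animals set against Cre-positive +/+ littermates. The substitution touches neither of those groups. It would be different if Cre-positive heterozygotes were admitted as controls, since they would lose one copy in satellite cells, but you are adding only animals without Cre.

The cross also supports the saving. Cre-negative flox/flox pups are expected at one in eight, and accepting flox/+ raises the eligible share to three in eight, from the same litters. Each main comparison genotype remains at one in eight, so those groups will still set the amount of breeding, while the Cre-negative group becomes easier to fill with the planned numbers and sexes. You can simply update the allocation sheet, and nothing else needs to change.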